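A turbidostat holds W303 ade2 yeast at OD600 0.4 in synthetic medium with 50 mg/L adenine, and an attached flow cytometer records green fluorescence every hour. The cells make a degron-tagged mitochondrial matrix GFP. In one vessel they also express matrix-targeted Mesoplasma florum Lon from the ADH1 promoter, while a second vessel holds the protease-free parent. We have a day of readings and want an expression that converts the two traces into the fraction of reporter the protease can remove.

Take the cells out of continuous culture and shift them to low adenine before measuring. Grow them to OD600 1.2–1.5, wash, and resuspend at about OD600 3 in synthetic medium with 1% glucose and 0–2 mg/L adenine. Read hourly for about four hours.

To see why, let reporter concentration G depend on synthesis s, dilution and background turnover b, and Lon-dependent removal k:

dG/dt = s − (b + k)G.

At steady state, G = s/(b + k), so the ratio between otherwise matched vessels is b/(b + k). In ade2 yeast, k stays near zero until adenine runs low and growth slows, even with the ADH1 promoter. The turbidostat continually replenishes adenine, holding the ratio near one however good the construct is.

After the shift, the baseline also moves, because untagged mitochondrial GFP brightens. Therefore, use simultaneous, background-subtracted readings from identically shifted cultures:

Fraction lost = 1 − G(with protease)/G(without protease).

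Expect loss after two to three hours. The adenine dependence is unexplained and rests mainly on imaging, so confirm it microscopically alongside a degron-free control.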